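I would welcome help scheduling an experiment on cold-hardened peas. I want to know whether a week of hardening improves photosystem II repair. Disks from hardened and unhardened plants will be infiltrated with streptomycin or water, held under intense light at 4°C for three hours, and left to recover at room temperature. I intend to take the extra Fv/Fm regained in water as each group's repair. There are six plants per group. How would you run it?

The most important change is to measure pigments alongside Fv/Fm. In detached pea leaves under severe light stress in the cold, streptomycin increases photoinhibition and largely stops the later reconversion of zeaxanthin. Your treated disks will therefore differ from controls in both repair and a pigment associated with sustained quenching, and subtraction cannot separate the two. A gentler exposure is no escape, because the drug slows epoxidation after moderate stress too, even when Fv/Fm matches controls.

1. Dark-adapt the leaves and cut enough disks from each plant for separate replicates of both treatments at every time point.
2. Infiltrate with 3 mM streptomycin or water for 1 h.
3. Float the disks on water and apply your cold exposure.
4. Let them recover for 16 h at 20°C under 10–20 µmol photons m⁻² s⁻¹.
5. Sample before exposure, at its end and during recovery, for example at 2, 4 and 16 h. The late samples matter most, because the drug leaves zeaxanthin formation unchanged and the treatments will have similar pigments when the stress ends.
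6. Darken each sample for 5 min, read Fv/Fm and freeze it in liquid nitrogen.
7. Extract in acetone, centrifuge, filter and run reversed-phase HPLC for zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V).
8. Calculate the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z), and compare drug with water within each hardening group.

These measurements reveal retention without removing it. Lincomycin is worth trying as a test of drug specificity, although whether it also causes retention is unsettled, so it needs the same pigment sampling.

Expect DEPS to fall overnight in water and remain high in streptomycin. In each group where it does, present the Fv/Fm gap as streptomycin-sensitive recovery with zeaxanthin retention as a confound, and do not credit a hardening effect on that gap to repair alone.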